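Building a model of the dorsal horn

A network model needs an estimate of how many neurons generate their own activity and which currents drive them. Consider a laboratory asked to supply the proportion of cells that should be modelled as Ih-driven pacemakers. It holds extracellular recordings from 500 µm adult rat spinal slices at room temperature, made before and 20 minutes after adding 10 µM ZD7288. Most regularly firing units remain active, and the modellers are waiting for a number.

A proportion taken straight from these files would probably give the model too few Ih-driven pacemakers, and later fitting would credit their activity to other currents. Under these conditions, almost complete block can require 70–90 minutes. A neuron still active at 20 minutes may simply have enough Ih left. No established correction factor exists, so new recordings are needed.

The exposure is best determined from the current itself. Voltage-clamp a few cells at the depth, temperature and flow used for unit recording. Deliver 1.5-second steps from about −60 to −130 mV throughout drug application, and subtract instantaneous from steady-state current to obtain Ih. Plot fractional block as 1 − I(t)/I(baseline), and adopt the time at which it reaches a nearly complete plateau. Without this curve, use 90 minutes, recognizing that the figure has a narrow experimental basis and needs recalibration for other conditions.

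Begin each recording with ten minutes of stable baseline. Apply 5 µM NBQX and 20 µM picrotoxin for thirty minutes, using the last five as the control. This matters for the model because most irregular units depend on synaptic input and should not be counted as pacemakers. Then add 10 µM ZD7288 for ninety minutes with the blockers maintained, and measure during the last five.

Among units that survive synaptic blockade, identify regular ones by an interval standard deviation below half the mean interval, timing bursting cells from their burst onsets. Count those reduced to no more than 20% of control. Exclude units whose waveforms indicate a lost recording, and assess rundown with vehicle experiments of equal duration.

Give the modellers this count as a fraction of both the surviving regular units and all recorded units. Label the cells as putatively Ih-driven, since lengthy ZD7288 treatment can also alter other channels and transmitter release.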